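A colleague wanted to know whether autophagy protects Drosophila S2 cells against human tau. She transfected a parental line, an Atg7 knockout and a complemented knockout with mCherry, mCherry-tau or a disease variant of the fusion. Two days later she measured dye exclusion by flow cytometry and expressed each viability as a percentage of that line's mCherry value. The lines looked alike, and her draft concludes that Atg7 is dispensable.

Matching percentages can arise in two ways. The lines may be equally tolerant, or one may lose cells in both its tau and mCherry wells, so that the losses cancel on division. Cells with defective protein clearance can die from overexpression itself, which makes the second explanation plausible here.

Before keeping her conclusion, she should repeat the assay with wells that receive transfection reagent but no DNA. She should gate these without the mCherry requirement, check that identical gating throughout gives the same answer, and inspect their raw viability for unequal reagent damage. Then, within each line, she should divide the viable fraction for every construct, mCherry included, by the reagent-only fraction.

If mCherry scores near one everywhere, her original analysis stands. If it falls in the knockout and recovers with complementation, Atg7 probably protects against general expression stress, and she should report all constructs against reagent alone. An effect of the mutation still requires a gap between the two tau forms. Evidence for control toxicity comes from one gene in fibroblasts, so these wells must settle whether fly cells share it.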